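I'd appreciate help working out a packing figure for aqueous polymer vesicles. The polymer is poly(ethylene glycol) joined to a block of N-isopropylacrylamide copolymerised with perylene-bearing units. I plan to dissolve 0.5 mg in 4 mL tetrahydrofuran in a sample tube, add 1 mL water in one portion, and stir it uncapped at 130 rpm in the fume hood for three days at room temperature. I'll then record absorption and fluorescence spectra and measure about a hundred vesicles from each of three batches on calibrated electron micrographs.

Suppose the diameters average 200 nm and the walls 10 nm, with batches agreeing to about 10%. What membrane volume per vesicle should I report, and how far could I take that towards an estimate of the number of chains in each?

I'll follow the solvent first. THF mixes with water, but it is much more volatile and escapes preferentially from dilute solution. Swelling the walls appreciably would take percent levels, which are unlikely after three days of uncapped stirring in a hood. Some water also leaves, changing concentration but not my per-vesicle arithmetic.

Anything nonvolatile stays. If the THF contains a typical 250 ppm of BHT, 4 mL brings roughly 0.9 mg, more than the polymer itself. Complete uptake into the walls could inflate my chain count about threefold, so I would check that the bottle is inhibitor-free.

Next comes the grid. If the vesicles are dried, complete flattening could overstate their area up to twofold. Cryogenic images would avoid that.

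Taking 200 nm as the outer diameter, I get (4π/3)(100³ − 90³), so I would report about 1.1 × 10⁶ nm³ per vesicle. Independent 10% errors in diameter and thickness give roughly 25% uncertainty. At an assumed 1.1 g/cm³, that is about 7.5 × 10⁸ Da, which I would divide by the molar mass of the wall-forming block. An illustrative 20 kDa gives roughly 40,000 chains. Since hydration and wall composition are unmeasured, I would present that as an order-of-magnitude estimate, probably on the high side.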